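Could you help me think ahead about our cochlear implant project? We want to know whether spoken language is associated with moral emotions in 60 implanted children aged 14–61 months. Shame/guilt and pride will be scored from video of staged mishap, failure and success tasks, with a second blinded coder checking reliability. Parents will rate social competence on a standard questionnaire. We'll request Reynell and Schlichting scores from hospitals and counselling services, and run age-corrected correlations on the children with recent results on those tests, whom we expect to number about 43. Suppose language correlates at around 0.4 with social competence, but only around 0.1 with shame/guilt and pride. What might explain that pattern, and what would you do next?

Let's put ourselves in the child's seat. We meet an unfamiliar adult, get a toy, and it breaks. To feel guilty, we must notice the damage and think we caused it. Then comes a failure or a success, perhaps while we're still unsettled. At four we probably follow all this, whereas at 14 months we may just be puzzled. Video catches the reaction as it happens, but coders can agree perfectly about a child who never felt responsible. Could that shrink a true 0.4 to 0.1? Score reliability would have to fall to roughly 0.06, so noise alone is unlikely to do it, though some weakening is plausible.

Now let's consider the 17 children without language scores. They may be younger or more recently implanted. To create this pattern, their absence would have to hide one association while sparing the other in the same children. We already correct for age, and losing the youngest may leave those best suited to the tasks. That mainly limits whom we can generalise to.

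Then we draw the rough 95% intervals for 43 children: 0.1 to 0.6 around 0.4, and −0.2 to 0.4 around 0.1. We can't exclude a moderate link with moral emotions, or assume that the two correlations differ.

Our likeliest reading is that spoken language tracks everyday social competence, with little evidence that it tracks these emotional displays. Joining play and negotiating require words, and parents notice that, while early pride and shame can be learned through faces and approval. Next, we should test the difference between the correlations directly, compare included and excluded children, check for floor effects, and repeat the analysis without speech-dependent questionnaire items. Then we can follow the children over time, measuring emotion vocabulary and family talk about feelings, which may matter more than general language scores.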